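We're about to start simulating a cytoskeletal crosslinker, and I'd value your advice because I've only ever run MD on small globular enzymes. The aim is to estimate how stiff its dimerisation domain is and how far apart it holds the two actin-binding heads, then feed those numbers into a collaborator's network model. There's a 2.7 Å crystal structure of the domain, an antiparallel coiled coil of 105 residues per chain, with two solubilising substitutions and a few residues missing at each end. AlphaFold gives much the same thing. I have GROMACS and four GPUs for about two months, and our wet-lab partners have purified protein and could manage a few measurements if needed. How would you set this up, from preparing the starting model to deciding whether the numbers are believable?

First ask your partners for SEC-MALS and SEC-SAXS on the wild-type domain, since both numbers assume it is a rod. It probably is, but chains can fold back into a short four-helix dimer of identical mass, even when crystal and AlphaFold agree. Expect a P(r) length near 16 nm and a cross-sectional radius of roughly 0.8 to 0.9 nm. Half that length with 1.0 to 1.4 nm suggests hairpins, so rebuild and refit before production.

If the rod fits, I'd run four independent atomistic simulations from the crystal dimer. Revert the substitutions, add missing residues from AlphaFold and cap the truncated ends. Check whether either substitution touches the core, though even surface changes can switch the arrangement.

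Unlike your enzymes, this rod will tumble into its periodic image in a snug box. Use a dodecahedron with an image distance around 19 to 20 nm, roughly half a million atoms. A narrow box is much cheaper, but needs an orientation restraint that leaves bending free.

Use CHARMM36m, 150 mM KCl, 300 K and 2 fs steps, releasing position restraints over several nanoseconds. Benchmark first, aim for 1 µs per replica and discard roughly the first 100 ns. Spend spare time on a second force field, such as ff19SB with OPC.

Calculate end separation and persistence length from the coiled-coil centreline, excluding frayed ends. Expect a persistence length of order 100 to 200 nm, and multiply by kT for bending rigidity. Trust values that agree between replicas and trajectory halves, and give your collaborator the range.

Head spacing and overall compliance may depend more on the linkers, so model those with the heads separately. Ask for SAXS or rotary-shadowing EM on full-length protein to test the spacing.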